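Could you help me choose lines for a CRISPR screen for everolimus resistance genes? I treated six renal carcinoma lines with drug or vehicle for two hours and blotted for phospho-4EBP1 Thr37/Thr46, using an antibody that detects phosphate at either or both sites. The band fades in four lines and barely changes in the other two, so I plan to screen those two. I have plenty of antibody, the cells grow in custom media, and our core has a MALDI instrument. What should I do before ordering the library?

First establish whether those two lines really fail to respond. A molecule that loses one of its two phosphates still binds your antibody, so the double form can fall while the single form rises. Approximately:

Band fold change = f × single fold change + (1 − f) × double fold change

Here f is the single form's share of baseline signal. To see whether the changes cancel, separate the forms by mass.

1. Choose a protease that keeps both sites together and the epitope intact. Calculate peptide masses, including missed cleavages, adding 79.97 Da per phosphate.
2. Label each line by SILAC. Give light cells vehicle and heavy cells everolimus, then mix equal amounts of protein.
3. Denature, reduce, alkylate and digest 100–200 µg, then desalt on C18.
4. Capture overnight at 4°C with your blotting antibody covalently coupled to magnetic beads. On separate beads, capture an unmodified 4EBP1 peptide to report total protein.
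5. Wash with PBS, 10 mM ammonium bicarbonate and water. Start with buffered 1 M KCl if background is high.
6. Elute into small MALDI spots with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Confirm identities by reflector mode or MS/MS, then quantify in linear mode.
7. Pair light and heavy peaks. Lys8/Arg10 adds 8 Da per lysine and 10 Da per arginine.
8. Divide each form's heavy/light ratio by the total-protein ratio, and report the forms separately.

Check that missed-cleavage versions agree and that swapping labels inverts the raw ratios. Run replicate captures to estimate noise, and blot phospho-S6K to confirm drug activity. Peak heights across forms do not give occupancy, and locating the single phosphate requires MS/MS.

If the double form falls clearly, that line responds at 4EBP1. If both forms hold steady, it remains a candidate, and you should confirm resistance in a growth assay before screening.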